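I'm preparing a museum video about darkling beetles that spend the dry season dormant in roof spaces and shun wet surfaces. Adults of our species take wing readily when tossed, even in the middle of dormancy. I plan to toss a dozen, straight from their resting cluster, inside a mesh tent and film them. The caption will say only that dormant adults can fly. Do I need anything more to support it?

Your plan is enough. Tossing misleads when dormant beetles fail to respond and are then called flightless. Fully dormant *Luprops tristis*, for example, ignore a toss but fly from an earthen tile half covered with water. Yours take wing when tossed, and you only need to demonstrate that they can, so a positive toss settles the matter. Neither a tile nor a dissection is needed for that claim. Film clear, powered flight, note that the beetles came directly from the dormant cluster, and use the caption as written.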